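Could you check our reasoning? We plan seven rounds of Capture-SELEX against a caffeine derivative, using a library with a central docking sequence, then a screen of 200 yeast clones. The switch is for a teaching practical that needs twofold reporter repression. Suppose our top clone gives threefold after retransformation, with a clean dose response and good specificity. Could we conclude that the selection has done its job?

Yes, though it takes a moment to see why. Your candidates all come through one recognition step, and such steps silently lose whatever they recognise poorly. In Capture-SELEX, aptamers that fold their docking sequence inward are washed off, sometimes including the strongest regulator. Someone seeking maximum regulation would therefore also select on a ligand column and search its late pools for outliers.

That loss matters only if success depends on the missing molecules. Your practical needs twofold repression, and a verified threefold switch supplies it whatever else was washed away.

Go ahead with capture alone, which enriches moderate switches efficiently. Elute for five minutes with roughly 100 µM ligand, stop once elution has clearly risen for two rounds, and use the clone that passes your tests.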